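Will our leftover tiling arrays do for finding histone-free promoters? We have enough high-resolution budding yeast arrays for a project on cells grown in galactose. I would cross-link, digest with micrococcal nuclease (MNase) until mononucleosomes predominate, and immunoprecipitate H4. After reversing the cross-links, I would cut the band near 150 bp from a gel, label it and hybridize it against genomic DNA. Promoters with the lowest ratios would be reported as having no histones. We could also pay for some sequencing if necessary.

Pay for the sequencing. In cross-linked budding yeast, many promoters that look depleted give short, histone-associated fragments after light digestion. Your extensive digest would diminish that signal, and cutting out the band would discard short DNA. Hybridizing everything is no remedy, because an array does not report fragment length and nucleosomal DNA swamps the short material.

Here is what I would do.

1. Make two MNase digests at least tenfold apart, one of them very light. This matters most, since analysis cannot restore fragments missing from the sample.

2. Perform the H4 immunoprecipitation on both. Short DNA without this step could have been protected by other proteins.

3. Skip the band excision, use cleanups that retain small fragments, and sequence paired ends.

4. Check depth by multiplying fragment count by the repeat length, about 170 bp, and dividing by mappable genome size. You want well over 240 fragments per nucleosome overall and well over 1.3 for short fragments from the light digest. At those values you still miss at least half of the callable positions.

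5. Separate fragments below 140 bp from those of 140–200 bp, checking that the cutoff falls just under your own nucleosome peak.

6. Convert each class to counts per million of that class, and plot both around transcription start sites for both digests. These relative profiles require no spike-in.

Look for a short-fragment peak in the light digest where the nucleosome-sized profile dips. Expect it to shrink in the heavy digest, although relative profiles cannot tell you how much material was destroyed. If coverage is thin, sequence further before interpreting a blank.

Should a deep, light digest show no peak, proceed with the conventional analysis. Wherever there is one, analyze it separately and report that promoter as carrying histone-associated DNA.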